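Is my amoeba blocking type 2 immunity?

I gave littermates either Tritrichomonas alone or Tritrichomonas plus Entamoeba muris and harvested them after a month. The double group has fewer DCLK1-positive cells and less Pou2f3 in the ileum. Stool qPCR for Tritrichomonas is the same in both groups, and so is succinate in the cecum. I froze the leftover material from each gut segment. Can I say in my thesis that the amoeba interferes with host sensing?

Best answer: Not yet, because you haven't shown that the two groups house the same amount of Tritrichomonas. Thaw the leftover cecal contents. A competitor can lower the population there without noticeably changing stool copies, and the cecal number is the one that follows tuft gene expression. Your succinate result doesn't close the gap, as it tracks burden weakly and can remain high when the response drops. Skip the ileal contents, which amplify inconsistently.

Take about 150 mg per mouse, bead-beat, heat for five minutes at 95°C, bead-beat again and finish the extraction. Run ribosomal DNA qPCR with an amplicon standard series, then model Pou2f3 on cecal copies, group and sex.

If the double group simply sits lower along the same line, write that its weaker response was associated with lower cecal burden. If it falls below the other group at matching burdens, interference becomes worth testing. The supporting evidence is thin, so check that the correlation holds in your mice. For now, report lower tuft markers despite similar shedding, with reduced cecal burden as the leading untested explanation.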